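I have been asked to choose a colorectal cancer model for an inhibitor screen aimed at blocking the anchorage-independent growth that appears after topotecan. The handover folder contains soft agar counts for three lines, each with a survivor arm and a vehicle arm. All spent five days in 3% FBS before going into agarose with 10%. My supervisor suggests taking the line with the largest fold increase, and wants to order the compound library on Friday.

I should rerun the candidates with both 3% and 10% FBS precultures before choosing. A line that normally grows in agar can lose nearly all its colonies after several days in low serum, even when the gel has full serum. Ranking by fold increase could therefore select the most suppressed control, and we would be screening against an ability the parental cells already had.

For each line, I need vehicle and topotecan at both serum levels, fixed from seeding, with no unmatched recovery period. I will harvest them identically into 10% FBS, count each suspension three times, and plate 5,000 viable cells per well in triplicate. At two weeks, I will calculate colonies per viable cell plated and take topotecan minus vehicle at each level. Ratios are too unstable with nearly empty controls.

The best candidate will show an increase at both levels. If survivors exceed only their low-serum control, I can claim increased growth only under that condition.

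This concern rests on qualitative evidence from a single line. Wherever my two vehicle arms agree, the matched pair will do for the screen.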